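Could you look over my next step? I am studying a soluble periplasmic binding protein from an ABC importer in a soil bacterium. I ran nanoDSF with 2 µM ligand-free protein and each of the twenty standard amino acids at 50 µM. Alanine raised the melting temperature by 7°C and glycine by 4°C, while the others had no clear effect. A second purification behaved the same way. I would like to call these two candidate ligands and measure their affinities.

The detail that matters is your ligand concentration of 50 µM. Glycine and alanine can mislead in screens of detergent-purified carriers at around 10 mM, where they may add up to about a degree regardless of substrate. Such hits need checking against carriers that transport unrelated compounds. You used two hundred times less and saw several degrees, which general stabilization by these amino acids cannot plausibly explain. Read the shifts as evidence of binding and proceed.

1. Report each ΔTm against the ligand-free protein, showing both preparations.
2. Dialyze the protein for isothermal titration calorimetry, and dissolve the ligands in the dialysis buffer.
3. Start with about 20 µM protein in the cell and 200 µM ligand in the syringe, adjusting after the first run.
4. Subtract a ligand-into-buffer titration, then fit Kd and stoichiometry.

Rank the ligands by those affinities, since shift size also depends on the energetics of binding and unfolding. If you later want to claim that the complete importer transports them, measure uptake.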